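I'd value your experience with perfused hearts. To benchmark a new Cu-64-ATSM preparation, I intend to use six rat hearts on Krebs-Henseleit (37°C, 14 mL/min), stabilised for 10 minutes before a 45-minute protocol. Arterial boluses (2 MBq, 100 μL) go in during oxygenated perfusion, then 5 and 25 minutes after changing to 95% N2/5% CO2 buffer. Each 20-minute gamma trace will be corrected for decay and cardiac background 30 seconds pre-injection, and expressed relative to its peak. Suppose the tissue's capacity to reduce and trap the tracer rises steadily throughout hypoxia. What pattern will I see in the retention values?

Retention reflects a race between reduction of the tracer and its escape from the tissue. At 14 mL/min, your 100 μL bolus equals less than half a second of flow, and most untrapped tracer should leave within a few minutes. Each bolus therefore mainly samples trapping capacity shortly after injection, even though you record for 20 minutes. Tissue oxygen should fall within a minute or two of hypoxic buffer arriving, so the 5-minute bolus should already meet hypoxic tissue, given ordinary tubing volumes.

Could trapping saturate? Your 2 MBq is only about 0.2 pmol of Cu-64. Even with a thousandfold excess of carrier copper, that is far below the heart's hundreds of nanomoles of reduced pyridine nucleotides, which are also regenerated. Fractional retention does have a ceiling, however. As a rough illustration, trapping at 0.1, 1 and 2 times the escape rate retains about 9%, 50% and 67%. That compresses the last increment but preserves the order.

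Leftover activity also deserves a look, since Cu-64's 12.7-hour half-life removes only about 2% in 20 minutes. Your pre-injection subtraction removes the standing signal, leaving only its continued washout as an error. If the second bolus left 40% of a peak and a tenth of that escaped during the third trace, you would underestimate the third value by roughly four percentage points. That could hide only a small rise. Deterioration from perfusion alone should be minor over about an hour, and constant flow maintains tracer delivery as contraction fails.

You should see retention rise in order: lowest with oxygenation, clearly higher at 5 minutes of hypoxia, and highest at 25 minutes. Each trace should show a sharp peak, rapid washout and a progressively higher plateau, with the second increase probably smaller than the first.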